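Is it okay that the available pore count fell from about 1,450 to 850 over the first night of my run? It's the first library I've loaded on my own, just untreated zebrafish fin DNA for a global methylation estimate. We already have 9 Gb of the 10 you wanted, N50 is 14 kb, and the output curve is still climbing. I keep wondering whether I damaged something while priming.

Yes, that's a normal overnight decline, as pores gradually block or wear out. Priming damage, usually from an air bubble, shows up as a large loss right at the start, often with a dead patch on the channel map. Starting at 1,450 pores and getting 9 Gb with a 14 kb N50 means you loaded it well.

1. Let it run past 10 Gb of passed reads, which should take only a few more hours.
2. Check that modified base calling is on or that you're saving the POD5 files, since plain FASTQ files won't give you methylation.
3. When you stop, wash the flow cell, add storage buffer and put it in the fridge, as it probably has another small run in it.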